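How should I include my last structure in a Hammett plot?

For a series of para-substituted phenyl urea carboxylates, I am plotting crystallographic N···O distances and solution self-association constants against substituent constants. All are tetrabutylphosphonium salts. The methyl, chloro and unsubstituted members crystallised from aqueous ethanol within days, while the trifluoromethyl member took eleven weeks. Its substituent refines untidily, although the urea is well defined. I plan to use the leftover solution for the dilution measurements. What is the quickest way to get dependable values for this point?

The standard shortcut is to restrain CF₃ over two positions and read off the distances, but that assumes the substituent survived. In salts like yours, with NH opposite CF₃, lengthy exposure to aqueous ethanol can produce COOH instead. Split fluorines can absorb the ten-electron discrepancy, leaving you with the wrong Hammett constant and an unnoticed hydrogen-bonding group. Support for this conversion is still narrow, with no known rate, so test your own sample.

Start with the leftover solution, before diluting any. Compare its high-resolution negative electrospray spectrum with that of the solid you originally made. A shift downward of 23.998 Da signals conversion. Run washed crystals too, as they supply your distances and may have a different composition. Add fluorine NMR if you can, watching for disappearance of the line near −60 ppm.

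Next, leave the substituent's outer atoms out of the refinement and read the difference density. For carboxyl, expect a planar carbon with two maxima about 123° apart, normally near the plane of the ring. For trifluoromethyl, expect an annulus or three maxima about 106° apart and 1.33 Å out. Both sit about 1.49 Å from the arene, so that distance settles nothing.

With fluorine established, the restrained two-position treatment is fine. A mixed model needs evidence of both compounds within the crystals.

With carboxyl established, refine its oxygens unrestrained. Bonds of about 1.21 and 1.31 Å imply COOH, and equal bonds near 1.25 Å imply carboxylate. Find the hydrogen from those values, the density and O···O approaches of 2.5–2.7 Å. Update the formula after recounting phosphonium ions, because liberated acid can shift protonation. Extract distances only once residuals are flat, displacements are reasonable, charges cancel and the mass fits.

A converted crystal must be reported as another compound and cannot supply your CF₃ point. Try growing that one rapidly from fresh salt in dry solvent. Make new solutions for the association measurements, and verify any stored stocks of close analogues before using them.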